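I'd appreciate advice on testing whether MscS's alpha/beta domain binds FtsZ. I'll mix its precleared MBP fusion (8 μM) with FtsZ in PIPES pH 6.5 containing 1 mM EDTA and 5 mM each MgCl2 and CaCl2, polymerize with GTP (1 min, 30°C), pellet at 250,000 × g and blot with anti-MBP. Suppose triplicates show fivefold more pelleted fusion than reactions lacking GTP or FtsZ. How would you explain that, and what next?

If this result later proved misleading, the cause would have to be something that needs both FtsZ and GTP, since your controls already cover the fusion aggregating in the calcium and magnesium buffer or precipitating with nucleotide. That leaves the polymers bringing down the fusion through its tag or in trapped liquid.

Binding through MBP would require an appreciable affinity for FtsZ filaments. MBP is a highly soluble, generally inert monomer, and like FtsZ it is negatively charged at pH 6.5, so I think that is unlikely. Your controls do not formally exclude it, but it is a weaker explanation than binding through the MscS domain.

Trapping can be sized roughly. A 100 μL reaction with 10 μM FtsZ contains about 40 μg, giving a hydrated pellet of a few tenths of a microlitre at most. That would enclose a few tenths of a percent of the fusion, comparable to or less than the liquid normally left on the tube. Calcium promotes bundling, but a small soluble protein is not efficiently sieved by those bundles. Trapping would give a fivefold increase only if your background were exceptionally low, which a dilution series of input on the blot would reveal. Recovery of several percent would be well beyond it.

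I would explain the result as the alpha/beta domain associating with polymerised FtsZ, and probably directly if both proteins are pure. It would not show a preference for polymers over monomers, since complexes with unpolymerised FtsZ would remain in the supernatant. Next, run 8 μM MBP alone, which I expect to stay near background, and stain for FtsZ to confirm comparable pelleting. Then titrate the fusion to look for saturation, repeat without calcium to see whether bundling matters, and seek point mutations that weaken binding before testing full-length MscS in cells.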